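Fluorescent, non-infectious particles stripped of their envelope protein can show more nonspecific sticking to lactobacilli than particles that carry it, probably because other sugar-bearing proteins on them bind the bacteria. Used as a blank for bacteria engineered to catch that envelope protein, they make capture look too small. A competing sugar lowers this background.

Removing one known source of activity does not make a control inactive.

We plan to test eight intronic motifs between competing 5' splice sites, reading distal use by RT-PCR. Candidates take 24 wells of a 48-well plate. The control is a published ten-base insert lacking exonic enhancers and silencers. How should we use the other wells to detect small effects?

Match the parts before counting replicates.

| Capture assay | Minigene |
|---|---|
| Stripped particle | Published insert |
| Envelope protein removed | Exonic signals excluded |
| Remaining stickiness | Possible intronic element |
| Capture understated | Suppression understated |

Repeating one control would measure its bias very precisely, and true hits could still be lost. There is also no equivalent of the competing sugar, so the control sequences must change.

Remember that a published neutral insert can suppress the intron-proximal site through an intronic element, and a candidate equalling it may suppress too. Give the 24 wells to eight unrelated, length-matched controls in triplicate. Screen them against conserved intronic motifs as well as exonic ones, but expect that some may shift splicing anyway. Reclassify only those with both a motif and its predicted shift, and say so. Average the rest, and judge small effects against the spread between control sequences.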